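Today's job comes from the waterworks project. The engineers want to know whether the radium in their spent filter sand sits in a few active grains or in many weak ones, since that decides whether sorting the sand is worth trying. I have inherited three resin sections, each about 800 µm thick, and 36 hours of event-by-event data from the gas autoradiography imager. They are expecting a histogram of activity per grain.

The weak end of that histogram worries me. These sections are far above 100 µm, so some faint "grains" could be air pockets. Sliding a section over would move those too, and I cannot trust spectra to tell them apart.

What I need is each spot's history, cut into about 25 equal windows from switch-on. Radium grains should hold steady, pockets should strengthen for hours and then level out, and dust or electronic discharges should dwindle. I will build the histogram from the steady spots and show those with inconclusive counts separately.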